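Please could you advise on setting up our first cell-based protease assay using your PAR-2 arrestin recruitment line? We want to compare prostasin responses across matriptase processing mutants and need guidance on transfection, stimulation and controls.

Coexpress full-length, membrane-anchored prostasin. Soluble prostasin can make functional activation-site mutants look dead even when wildtype responds, possibly because uncleaved matriptase needs its partner in the same membrane. Pilot these starting conditions with wildtype and zymogen-locked R614Q, checking that both signal in this line.

1. Seed about 20,000 cells per well in coated 96-well plates. Transfect the next day with 100 ng total DNA, titrating matriptase from 5 to 25 ng alongside 20 ng prostasin and constant HAI-1, which supports trafficking but suppresses signal in excess.
2. After 24 hours, switch to serum-free medium, since serum inhibits proteases.
3. Read transcriptional reporters after overnight incubation. For BRET or galactosidase complementation, run a time course, since cleavage is continuous.
4. Include empty vector and catalytically dead matriptase. Test every construct with active, inactive (S238A) and no prostasin, plus vehicle and PAR-2 agonist peptide. Soluble prostasin (roughly 1 to 100 nM) remains usable for wildtype. Read added agonists within minutes for BRET or around 90 minutes for complementation.

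Then compare mutants against matching no-matriptase wells across three independent transfections, checking expression by western blot. Report baselines alongside peptide-normalized responses, because constitutive cleavage can make an active mutant look unresponsive.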